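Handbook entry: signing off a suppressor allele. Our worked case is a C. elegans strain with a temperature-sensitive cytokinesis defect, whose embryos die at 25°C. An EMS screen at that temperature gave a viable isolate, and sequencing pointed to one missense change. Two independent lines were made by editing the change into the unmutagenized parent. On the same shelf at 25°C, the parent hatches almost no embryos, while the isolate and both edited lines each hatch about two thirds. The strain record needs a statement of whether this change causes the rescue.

Record the change as causal on the strength of the 25°C assay.

1. Compare the edited lines with the isolate first. A mutagenized isolate sometimes survives with help from other variants, so a real suppressor can look inactive once it is separated from them. That possibility calls for assays at slightly cooler temperatures when the edited lines fall short. Here they hatch as well as the isolate, so no temperature series is needed.
2. Check that viability was calculated for each mother as hatched embryos divided by embryos laid. This keeps one large brood from dominating the comparison.
3. Enter the parent's counts and the temperature at the plates. Death of the parent on the same shelf shows that conditions were restrictive.
4. List the two edited lines separately. Their agreement makes an accidental editing change an unlikely explanation.
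5. Score cytokinesis directly if imaging is available, because this connects survival to the original defect.
6. Write that the allele is sufficient to reproduce the isolate's rescue at 25°C, and freeze both lines.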